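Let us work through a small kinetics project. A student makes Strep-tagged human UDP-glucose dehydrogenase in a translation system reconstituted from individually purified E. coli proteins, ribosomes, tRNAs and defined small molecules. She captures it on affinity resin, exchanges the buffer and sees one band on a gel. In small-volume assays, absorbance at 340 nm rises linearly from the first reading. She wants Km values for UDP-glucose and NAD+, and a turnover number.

She can use this protein as it is and run ordinary steady-state kinetics.

You may remember that this enzyme needs special treatment when it is made in living E. coli. There it binds the metabolite UDP-4-keto-xylose, which survives routine purification, causes a lag and inflates apparent Km values. Such preparations need an alkaline borate wash on the column. But look at where her protein was made. A defined translation mixture supplies neither that metabolite nor the pathway that produces it. There was nothing to pick up, and her linear traces are consistent with that. Stripping would only cost her scarce protein.

First, she measures the subunit concentration from A280, using an extinction coefficient of about 50,600 per molar per centimeter, adjusted for her tag.

Second, she fixes the conditions at pH 7.5 and 25 °C. She starts with about 100 nM enzyme, confirms that doubling the enzyme doubles the rate and records a blank without UDP-glucose.

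Third, she holds NAD+ at 5 mM and varies UDP-glucose from a few micromolar to 400 µM. She then holds UDP-glucose at 400 µM and varies NAD+ from about 10 µM to 5 mM, replicating each point.

Fourth, she takes each slope before 10% of the limiting substrate is consumed. She subtracts the blank and divides by the path length and by 6,220 per molar per centimeter to obtain the rate of NADH formation. Each UDP-glucose yields two NADH, so she halves that rate to express it as UDP-glucose turnover.

Fifth, she fits v = Vmax[S]^h/(K^h + [S]^h) and inspects the residuals. When h is one, K is the familiar Km. A value slightly below one for NAD+ is normal for the clean enzyme.

Finally, she divides Vmax by the subunit concentration to obtain the turnover number, and reports each constant with its uncertainty and the assay conditions.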